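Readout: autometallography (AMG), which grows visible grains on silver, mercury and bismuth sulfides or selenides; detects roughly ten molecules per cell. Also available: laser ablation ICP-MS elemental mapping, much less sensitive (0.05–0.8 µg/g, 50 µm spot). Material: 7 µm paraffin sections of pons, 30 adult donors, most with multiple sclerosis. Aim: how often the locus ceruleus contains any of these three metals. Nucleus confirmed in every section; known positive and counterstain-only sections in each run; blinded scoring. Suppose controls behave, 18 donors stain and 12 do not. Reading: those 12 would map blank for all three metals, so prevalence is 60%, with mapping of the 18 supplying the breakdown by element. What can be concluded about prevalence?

The nucleus is confirmed in every section, so the negatives are not anatomical misses. Positive controls argue against failed development, counterstain-only sections help distinguish neuromelanin from grains, and scoring is blinded. I can reasonably accept the 18 positives.

The 12 negatives carry more of the argument. It is tempting to say that if a method detecting ten molecules per cell sees nothing, a much less sensitive one must also see nothing. That holds only if both detect the same thing. AMG needs catalytic sulfide or selenide deposits, whereas ablation ICP-MS atomizes tissue and measures the element whatever its chemical form. Methylmercury, or silver or bismuth bound to proteins without forming those deposits, could be invisible to AMG yet abundant enough to map. The ten-molecule limit says nothing about such forms.

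Could I assume that any donor with metal has converted at least a little into stainable deposits? Conversion does occur, but it depends on the element, time and local chemistry, and nothing here establishes that accessible deposits always form and survive processing. Paraffin processing may remove soluble metal, but protein-bound metal can remain. The positive control shows only that already reactive deposits develop. So I can't predict 12 blank maps, and mapping only the 18 would leave that assumption untested. If just three negatives contained metal, the figure would become 70%.

The breakdown has the converse problem. A few stained neurons diluted across a 50 µm spot may fall below the mapping limit, so some true positives could map blank, and an element that does map need not be the one that seeded the grains.

What I can conclude is that 60% of these donors have AMG-reactive deposits in the sampled sections, with a 95% interval of roughly 41% to 77%. That is a lower bound on the presence of any of the three metals in this series, and a mostly multiple sclerosis series cannot stand for adults generally. I'll map all 30, using adjacent unstained sections, and report the proportion positive by either method as detected prevalence, still a minimum.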